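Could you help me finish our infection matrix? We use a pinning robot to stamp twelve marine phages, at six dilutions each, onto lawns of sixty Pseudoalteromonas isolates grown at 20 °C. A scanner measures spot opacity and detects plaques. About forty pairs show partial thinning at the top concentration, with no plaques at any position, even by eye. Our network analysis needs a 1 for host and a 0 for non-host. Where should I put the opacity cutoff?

Code those forty as missing for now, because no cutoff can tell you whether progeny were made. Thinning can come from enzymes or lysis from without, but also from replication that never spreads into plaques. Zeros could erase real links, while ones would probably add many false links.

Test each pair in liquid instead. Add about 0.1 phage per cell to an exponential-phase culture, measure the starting titre, and shake for 24 hours at 20 °C. Include phage in sterile medium, phage with its propagation strain, and uninfected isolate to catch resident phages. Then remove the cells and count plaques on the propagation strain, since the test isolate would not show them.

Run duplicates in at least two independent experiments and compute log10(final titre / starting titre). Enter 1 where the rise is reproducible and exceeds both titration error and any change in sterile medium, flagging the link as identified in broth. Repeat marginal pairs. Enter 0 for the rest, defined as no amplification detected under these conditions. Any pair you cannot test stays undetermined.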